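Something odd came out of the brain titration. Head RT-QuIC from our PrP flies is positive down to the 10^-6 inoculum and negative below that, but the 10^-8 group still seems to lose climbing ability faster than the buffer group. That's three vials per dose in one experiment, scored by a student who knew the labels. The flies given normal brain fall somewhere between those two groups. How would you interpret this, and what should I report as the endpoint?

Report 10^-6 as the last dilution giving detectable seeding activity in heads, and treat the climbing result at 10^-8 as plausible but unconfirmed. The comparison that matters is with normal brain, and those flies also did worse than buffer, so the gap left for prions to explain is small.

Climbing and survival in PrP flies can respond to brain doses several logs below the seeding limit, so negative heads don't rule out a real effect at 10^-8. But ordinary vial variation plus unblinded scoring could easily give your result, since three vials give you an n of three however many flies or time points you count. Brain material itself might also affect climbing, although that is plausible mainly if your normal brain was much more concentrated than 10^-8.

Before setting up more flies, have someone rescore any videos under coded names, and plot each vial separately. Check whether one vial drives the effect and whether the decline is graded across doses, particularly whether 10^-7 falls between its neighbours. If you have enough positive and negative vials around the cutoff, calculate a 50% seeding endpoint by Spearman-Karber, though it will be rough.

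If the extra sensitivity matters, repeat from 10^-5 to 10^-12 with fresh dilutions, dilution-matched normal brain and buffer. Use six to eight coded, randomised vials per group in each of two or three independent crosses, and include flies without PrP at the key doses. Record deaths, and compare rates of decline in a mixed model that accounts for vial and experiment. A real effect should require PrP and disappear with further dilution, and would be reported as a separate endpoint. Freeze spare heads, because passaging the 10^-8 group alongside normal brain controls is the best follow-up if the effect holds. Score that passage by climbing too, since its heads may still not seed.

For now, you could write: "Seeding activity was detected in heads of flies exposed to dilutions through 10^-6. An apparently faster climbing decline at 10^-8 was observed in one unblinded experiment with three vials per dose, but normal brain controls also declined faster than buffer controls, and climbing was not used to define the endpoint."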